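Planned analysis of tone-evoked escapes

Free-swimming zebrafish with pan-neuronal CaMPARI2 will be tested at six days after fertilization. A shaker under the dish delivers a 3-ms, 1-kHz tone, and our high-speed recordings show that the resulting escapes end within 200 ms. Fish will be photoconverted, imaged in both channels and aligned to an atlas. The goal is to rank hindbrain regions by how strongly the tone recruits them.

Photoconversion will deliberately lag the escape. Each 250-ms, 405-nm pulse will begin 750 ms after the tone. Although 250 ms is closer to the movement, the indicator converts better at 500-750 ms, and early light would give a fainter, less repeatable ranking.

Because this timing has mixed support across labs, we will first compare 250, 500, 750 and 1,000 ms in about ten fish each. We will change our default if another onset gives stronger, steadier enrichment in prespecified auditory and reticulospinal regions.

Sessions will comprise 100 tones at 45-s intervals, with measured irradiance near 1.1 W/cm². Control siblings will hear the same tones, but their pulses will occupy the 250 ms immediately before each one. The outcome for each fish and region will be log2(R / median control R), where R is red divided by green fluorescence.

We will accept the map if escape rates agree between groups, the cells of interest are green, and the prespecified regions rank near the top. Weak, scattered values will prompt a review of the delay before any increase in exposure.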